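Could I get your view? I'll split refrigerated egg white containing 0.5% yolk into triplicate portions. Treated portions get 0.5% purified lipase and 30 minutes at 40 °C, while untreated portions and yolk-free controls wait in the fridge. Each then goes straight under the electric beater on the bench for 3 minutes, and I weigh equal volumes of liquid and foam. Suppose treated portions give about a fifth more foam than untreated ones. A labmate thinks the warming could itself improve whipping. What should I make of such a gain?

Your weighing measures how much air is trapped after three minutes, so it responds to anything that changes whipping speed. Lipase could help by breaking down yolk triglycerides, although the fatty acids and monoglycerides it releases can also harm foam. The enzyme's own protein probably adds little beside the roughly 10% already in egg white.

Temperature is the serious rival. Forty degrees is too mild to denature much protein, but your treated portions reach the beater some 35 degrees warmer than the others, and three minutes won't erase that gap. Warm white is less viscous, has lower surface tension and delivers protein to new bubbles faster. Even an inactive enzyme could therefore plausibly give a gain approaching a fifth. Your yolk-free controls are also cold, so they can't separate these explanations.

Your labmate is right: the gain would show that warming plus lipase helps, without establishing any contribution from the lipase. Give all portions the same 30 minutes at 40 °C, include yolk-containing white with heat-inactivated lipase, and bring everything to one measured temperature before whipping. The advantage of active over inactivated enzyme is then the lipase effect, and the yolk-free control shows how complete the rescue is.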